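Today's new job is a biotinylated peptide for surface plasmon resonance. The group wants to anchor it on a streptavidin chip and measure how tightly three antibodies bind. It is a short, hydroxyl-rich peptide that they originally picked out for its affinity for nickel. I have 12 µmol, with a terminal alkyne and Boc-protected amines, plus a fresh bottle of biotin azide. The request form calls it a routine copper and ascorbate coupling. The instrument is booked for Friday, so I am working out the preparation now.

The nickel affinity changes my plan. Something that holds nickel may well hold copper, and I cannot count on Boc to prevent that, because all the hydroxyls and amides remain exposed. With only a catalytic amount of metal, the peptide could take up essentially all of it. I would get no conjugate and nothing would stick to the chip. I will therefore put 2,2′-bipyridine into the very first attempt.

For 8 mM peptide I need 1.5 mL of DMF, kept under argon, with 24 µmol of biotin azide. I will stir 2.4 µmol of copper(I) iodide with 2.4 µmol of bipyridine beforehand, transfer that in, and add 4.8 µmol of sodium ascorbate. Those catalyst amounts are provisional. The mixture gets two hours at room temperature before LC-MS, and goes to 60°C if it is lagging.

Biotin gives me no dye absorbance to follow. I will rely on the alkyne disappearing and a new peak appearing at M + 1 and (M + 2)/2, where M is the sum of the two neutral masses.

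Once I see that, I can run a C18 column from 10 to 90% acetonitrile in water with 0.1% TFA. Boc removal takes concentrated hydrochloric acid and isopropanol, 1:3, for two hours at room temperature, which I will try on a trace first. A second column finishes the job.

If conversion sticks, I will set up a simple alkyne with the same azide, plus and minus peptide. Two failures would send me to the reagents and argon line. Failure only with peptide would suggest captured catalyst, and I would compare extra copper-bipyridine with THPTA and TBTA in small vials.

The precedent is slim, other groups' outcomes are mixed, and the ligand might really be stabilizing or activating copper(I). A few microliters reacted without bipyridine will show me whether it matters here.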